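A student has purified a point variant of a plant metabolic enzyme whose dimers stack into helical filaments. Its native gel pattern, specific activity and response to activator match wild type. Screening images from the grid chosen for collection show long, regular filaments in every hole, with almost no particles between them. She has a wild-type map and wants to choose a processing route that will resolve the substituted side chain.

The route follows from what produces each signal. An activity assay sums turnover from all working sites, so if dimers work alone, it reads much the same whether or not they stack. A native gel reports the species that persist during electrophoresis. A micrograph records those that survive dilution and freezing, and only those can be picked.

It follows that a variant with a weakened interface can pass both biochemical tests and still reach the ice as dimers. When a contact residue is altered and grids are unseen, especially if the melting temperature has dropped, dimer-sized blob picking should come first.

Here, however, the population in the ice has been observed on the very grid to be used, and it is filamentous. Nothing has to be inferred from the gel or the assay, and ordinary helical processing is right.

She should trace the filaments, extract overlapping segments spaced by about one helical rise, and classify them in 2D. She can then start from the wild-type rise and twist, refine both against her data, and inspect the side chain.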